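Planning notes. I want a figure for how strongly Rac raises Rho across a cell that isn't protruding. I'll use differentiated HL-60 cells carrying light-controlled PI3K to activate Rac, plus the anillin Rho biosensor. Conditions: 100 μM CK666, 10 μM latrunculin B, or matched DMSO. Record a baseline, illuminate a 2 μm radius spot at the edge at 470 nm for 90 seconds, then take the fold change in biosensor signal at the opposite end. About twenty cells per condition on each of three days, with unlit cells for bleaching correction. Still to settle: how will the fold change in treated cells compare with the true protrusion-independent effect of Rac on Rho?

I'm borrowing a readout suited to cells with an intact cortex, so I need to ask what still works without one. Could the drugs stop light from activating Rac? Recruitment of PI3K, PIP3 production and exchange factor activation don't require actin polymerization. Losing actin feedback may weaken Rac activation, but it would have to nearly abolish it to fake a lost response. That seems unlikely with PI3K driven directly, and a PAK-binding-domain reporter would confirm it.

Fold change also relies on a comparable baseline and room to rise. Latrunculin can raise resting Rho activity, which would compress a response, but hiding a large one would require something near saturation. CK666 leaves much of the cortex intact, so agreement between the drugs would argue against that. I'll compare baseline edge-to-cytoplasm ratios and exclude cells that still protrude.

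I expect the treated fold change to be a reasonable estimate of the protrusion-independent effect, perhaps slightly low with latrunculin. Most likely both drugs will give values near 1 while DMSO cells show a clear rise, because Rac's long-range effect on Rho probably travels through protrusion-generated membrane tension. I'll keep the design and report each drug separately, as fold change in biosensor signal.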